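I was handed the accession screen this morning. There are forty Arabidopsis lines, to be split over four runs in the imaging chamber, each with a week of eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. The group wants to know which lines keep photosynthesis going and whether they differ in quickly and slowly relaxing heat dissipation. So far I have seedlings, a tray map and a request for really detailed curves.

Every point on those curves comes from hitting the same rosettes with a pulse that briefly saturates photosystem II. Together the pulses add under 1% to the daily light, but measuring more often than hourly can still inhibit chilled plants substantially. Possibly the electron carriers get flooded while fixation and repair are sluggish. I could end up ranking tolerance of my camera, so that risk has to set the spacing.

I'll raise the light in stages, give a day of acclimation, and record one warm day before cooling. Before each dawn I'll take Fo and Fm for Fv/Fm = (Fm − Fo)/Fm. In the light I'll take F′ and Fm′ every 60 minutes, giving ΦPSII = (Fm′ − F′)/Fm′ and non-photochemical quenching, NPQ = Fm/Fm′ − 1. Using that morning's Fm means I miss quenching that lasts overnight.

For the components, I'll follow each reading with two minutes of darkness and another pulse to get Fm″. Waiting longer is tempting, but most fast relaxation is over by then, and longer darkness may provoke its own stress responses. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. I mustn't label all of the slow part photoinhibition, since zeaxanthin-related quenching and chloroplast movement contribute.

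How sure am I about the hour? The support is anecdotal, so I need matched plants under the same cold and light that escape the daytime pulses. I'll compare predawn Fv/Fm daily and ΦPSII once at the end, and widen the spacing if the hourly plants lag. Anything faster must first pass that test for a full week with our pulse settings. Rapid kinetics can go on spare plants.

Finally, I'll put reference lines in all four runs and estimate the variance due to run and genotype for each trait. Wherever run dominates, I won't trust the ranking.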